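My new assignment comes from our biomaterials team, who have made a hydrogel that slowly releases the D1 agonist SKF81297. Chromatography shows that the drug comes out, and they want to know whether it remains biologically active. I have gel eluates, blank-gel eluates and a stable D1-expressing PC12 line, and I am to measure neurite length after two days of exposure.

A rushed assay could credit the gel for neurites that would have grown anyway, or miss active drug against that background. These cells apparently drive D1 with their own dopamine.

I'll propagate and plate them under receptor blockade with 10 µM haloperidol, then wash thoroughly next day. Both eluates go on with 10 µM reserpine, kept throughout to deplete dopamine. At 48 hours, activity is drug-eluate outgrowth minus blank-eluate outgrowth. Since these doses were established in only one line, I'll check that fresh 10 µM SKF81297 restores neurites under reserpine.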